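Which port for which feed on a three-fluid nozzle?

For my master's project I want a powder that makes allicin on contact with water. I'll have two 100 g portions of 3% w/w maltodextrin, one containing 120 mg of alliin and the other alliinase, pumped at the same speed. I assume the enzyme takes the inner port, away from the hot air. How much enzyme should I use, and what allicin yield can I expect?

Use 12 mg of alliinase, and connect it to the outer port. Your alliin takes the inner one.

Plumbed that way, you can expect the theoretical yield. Plumbed as you propose, you will get less than four fifths of it. You might then suspect heat damage, but topping up the dissolved powder with enzyme would not rescue it, because it is the usable alliin that has run short. Alliinase copes well with gentle drying in maltodextrin and has little need of a protective layer.

Set each pump to 2.5 mL/min and the inlet to 120 °C, and don't let the outlet climb past 50 °C. Your alliin is 2% of the 6 g of carrier, which is fine. Don't skimp on the enzyme, as dropping to 1.2 mg would halve the yield.

The most your whole charge can produce is 120 × 0.46, or about 55 mg of allicin. That works out to roughly 9 mg per gram of dry solids, measured an hour after dissolving. Label the outer line "alliinase" and run it that way.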